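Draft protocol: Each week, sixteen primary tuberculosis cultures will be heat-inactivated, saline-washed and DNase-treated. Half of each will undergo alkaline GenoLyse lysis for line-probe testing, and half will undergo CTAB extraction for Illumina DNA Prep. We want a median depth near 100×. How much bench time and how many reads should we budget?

Comments: Your timetable assumes that one preparation spoils the sample for a second measurement. Harsh processing often spares enough to read. Formalin kills coral algae, for instance, yet those fixed alive reportedly still exclude a viability dye, for unknown reasons.

Assuming that alkali prevents tagmentation probably inflates your budget by a day per batch. Purified GenoLyse extracts can rival CTAB extracts, although this too is unexplained.

1. Pilot GenoLyse with ten minutes at 95°C, including some low-yield cultures.
2. Ethanol-precipitate the cleared lysate, then clean with an equal volume of AMPure XP beads.
3. Screen each reagent by a 600 bp mycobacterial PCR, which catches Xpert buffer's failure despite its high yields.
4. Budget five million 150-base reads for roughly 110×, and drop CTAB if the pilot agrees.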